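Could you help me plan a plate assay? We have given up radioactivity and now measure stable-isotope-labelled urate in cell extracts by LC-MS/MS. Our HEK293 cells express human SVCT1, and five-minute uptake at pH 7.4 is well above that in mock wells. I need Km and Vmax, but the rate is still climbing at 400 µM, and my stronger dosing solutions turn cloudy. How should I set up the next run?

The usual first move is to fit the soluble points, but a nearly straight line cannot separate Km from Vmax. You need more dissolved urate, and pH 10 allows 1.5 mM.

You might expect dianion formation and cell stress to cost over half your signal. For SVCT1 over five minutes, however, expect about the same uptake as at pH 7.4. That expectation rests on few replicates, so confirm it first.

Compare 10 µM labelled urate at both pH values in sodium-matched Krebs–Ringer buffer, using 20 mM CAPS for pH 10. Divide pmol/mg/min by the medium concentration in µM to get clearance, and subtract the corresponding mock value. Put a confidence interval on the alkaline-to-neutral ratio.

If the ratio is near one, uptake is linear with time and the cells are intact, run your series at pH 10 and fit net rates to v = Vmax × S/(Km + S). Otherwise, report neutral clearance over the soluble range. Label fitted constants as pH 10 values, and expect a loosely constrained Km, since it lies near your top dose.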